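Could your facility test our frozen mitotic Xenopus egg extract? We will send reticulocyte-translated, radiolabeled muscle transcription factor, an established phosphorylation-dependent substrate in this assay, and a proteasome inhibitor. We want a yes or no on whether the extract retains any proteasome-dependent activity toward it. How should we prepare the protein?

You can use the translation as it comes. Preparations do sometimes modify more than intended, as when prolonged labeling puts a cysteine-directed dye on amines. Here, lysate kinases may phosphorylate your factor, helping some of it reach a hyperphosphorylated form that survives in extract. Anyone measuring the degradable fraction would want a comparison with phosphatase-treated protein.

However, that effect leaves a residue without abolishing degradation, and you are asking only whether degradation occurs. We will add 2 µL of untreated translation to 18 µL of extract at 25°C, with and without inhibitor, and sum all bands at zero and 60 minutes. Any clear loss that the inhibitor prevents means yes.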